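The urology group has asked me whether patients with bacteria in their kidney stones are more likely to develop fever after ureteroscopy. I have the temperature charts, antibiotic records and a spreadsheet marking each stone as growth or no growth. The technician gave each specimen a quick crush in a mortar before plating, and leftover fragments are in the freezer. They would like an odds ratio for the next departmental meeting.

First I need to reculture the leftovers by bead beating, because the no-growth group may contain colonized stones. Counts after antibiotics can be barely detectable, and organisms left inside coarse grit never reach the agar. A quick crush might miss about a quarter of positives, which would distort my odds ratio however carefully I modeled it.

I will process fragments regardless of their original result, blind to fever. Each gets weighed and beaten once with metal beads in 1 mL of sterile buffer, for 15 seconds near 8,000 rpm. So short a run seems to free more cells than it kills. I will spread 10 µL each on blood and MacConkey agar, incubate for 48–72 hours at 37°C in 5% carbon dioxide, and identify even single colonies, each worth 100 CFU/mL.

After checking new positives against blanks and urine cultures, I will calculate the odds ratio under both classifications. The size of the gain is uncertain, so I will also grind matched frozen pieces. Nobody knows yet whether these sparse positives predict infection, so I will show their fever rate separately.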